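Researchers delivering DNA nanoparticles might assume that blocking entry leaves more particles waiting on the cell surface. In fact, pretreatment with entry inhibitors can reduce attachment as well. The reason is unknown, but a step presumed untouched has changed.

Plant physiologists might similarly expect streptomycin, which stops chloroplast translation, to spare an enzyme made outside that organelle. Yet the enzyme's clearance of the pigment zeaxanthin slows, possibly in response to blocked repair. The shared lesson is that lying outside a drug's target pathway does not guarantee immunity.

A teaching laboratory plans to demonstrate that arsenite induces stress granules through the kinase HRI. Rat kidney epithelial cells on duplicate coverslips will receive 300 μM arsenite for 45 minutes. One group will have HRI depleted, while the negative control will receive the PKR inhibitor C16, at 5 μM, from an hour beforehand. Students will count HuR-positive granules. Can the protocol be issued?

The negative control is presumed inert because its target lies off the pathway. Granule assembly thus occupies the position of particle attachment or pigment clearance. If it is disturbed, students will infer that arsenite needs both kinases.

The protocol needs revision, because this C16 treatment all but eliminates granules while leaving eIF2α phosphorylation intact. Like actinomycin D, it shifts HuR and TIA-1 from nucleus to cytoplasm, which may keep released mRNA soluble and also changes the background of the chosen stain.

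Use genetic depletion of PKR as the comparison, score granules with endogenous YB-1, and measure phosphorylated eIF2α in each group. If C16 is retained, use HuR to monitor relocation instead. Divide its mean nuclear intensity by its mean cytoplasmic intensity after drug alone and drug plus arsenite, and compare both with vehicle.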